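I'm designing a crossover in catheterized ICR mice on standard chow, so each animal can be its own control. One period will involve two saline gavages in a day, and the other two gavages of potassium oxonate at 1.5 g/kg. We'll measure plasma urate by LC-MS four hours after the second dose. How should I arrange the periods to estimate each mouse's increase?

Reconsider the treatment first. That oxonate regimen doesn't detectably increase four-hour plasma urate in these mice, and pairing the measurements won't make the exposure larger.

The best guess is that uricase is only partly blocked. That remains unproven, and urate might climb and fall before you sample. You can proceed without settling it, because adding inosine raises four-hour urate either way. The distinction matters chiefly if you want oxonate alone. In that case, sample against saline at roughly one, two, four and eight hours, which can locate a usable window but won't reveal the mechanism.

For the combination, freshly suspend both compounds in saline and deliver 1.5 g/kg of each at 5 mL/kg, twice that day. Anticipate about 120 µM, barely within the normal human range. The rise takes one to three days to fade, so allow longer between periods and verify baseline.

Labs disagree on oral oxonate, and week-long dosing raises serum urate in Kunming mice alongside renal injury, so retain it as your own check. Run saline, oxonate, inosine and combination periods in randomized order.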